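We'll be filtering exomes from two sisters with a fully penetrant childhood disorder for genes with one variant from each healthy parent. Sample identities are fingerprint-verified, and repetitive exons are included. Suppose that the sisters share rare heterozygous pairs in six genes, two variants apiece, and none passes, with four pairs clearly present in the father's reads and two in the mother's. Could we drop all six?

Most people would first suspect swapped tubes, but your fingerprinting covers that.

A rigid criterion that wipes out every candidate also makes me ask whether real cases could fall short of it. An antibody whose inhibition levels off below 50%, for example, gets scored as inactive despite working. The equivalent in families is a parental allele that the caller overlooks, often near a repeat, leaving a shared variant with no apparent source and costing you a true pair.

That requires a rejection based on absent evidence, and yours would rest on positive evidence. All twelve variants would have a source, with each pair carried whole by a healthy parent. If that pair were enough to cause a fully penetrant childhood disorder, the parent would be affected.

So yes, drop all six as compound-heterozygous candidates, and continue with your usual searches for homozygous variants and deletions.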